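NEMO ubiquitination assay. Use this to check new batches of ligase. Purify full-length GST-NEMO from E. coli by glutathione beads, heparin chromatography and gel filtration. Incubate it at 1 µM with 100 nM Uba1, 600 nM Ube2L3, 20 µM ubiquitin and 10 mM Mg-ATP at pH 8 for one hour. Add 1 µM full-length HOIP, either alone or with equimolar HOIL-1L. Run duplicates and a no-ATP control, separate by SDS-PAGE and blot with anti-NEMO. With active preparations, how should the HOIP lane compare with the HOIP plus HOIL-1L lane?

The comparison depends on how HOIP is regulated. It contains the catalytic RBR and linear chain-determining regions, but the full-length protein is autoinhibited by its N-terminal portion. HOIL-1L binds the HOIP UBA region through its UBL domain, relieving that inhibition and helping the complex put the first ubiquitin onto NEMO, which HOIP then extends into Met1-linked chains. Uba1, Ube2L3 and Mg-ATP at these concentrations are suitable for that reaction.

One concern is that an anti-NEMO blot follows the whole fusion, so ubiquitin attached to GST lysines would look like ubiquitin on NEMO. To mislead a batch check, tag modification would have to produce a strong ladder with defective ligase or erase the difference between lanes. Neither is likely. HOIP recruits NEMO through its NZF1 domain, NEMO offers established acceptor lysines, and any transfer to GST would still require activated ligase. Some tag modification is possible, but it would matter mainly for assigning attachment sites, for which the tag could be cleaved after the reaction.

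Another possibility is that 1 µM HOIP over an hour has enough residual activity to obscure the comparison. It would need to modify a substantial share of the NEMO, however, and autoinhibition combined with poor priming makes a faint trace much more likely.

With active preparations, HOIP alone should leave GST-NEMO essentially as one unmodified band at roughly 75 kDa, resembling the no-ATP control. HOIP plus HOIL-1L should give a clear ladder or high-molecular-weight smear above it, often with some depletion of the starting band. A quiet HOIP-only lane is therefore expected, and a batch should be judged by the ATP-dependent ladder formed when HOIL-1L is present.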